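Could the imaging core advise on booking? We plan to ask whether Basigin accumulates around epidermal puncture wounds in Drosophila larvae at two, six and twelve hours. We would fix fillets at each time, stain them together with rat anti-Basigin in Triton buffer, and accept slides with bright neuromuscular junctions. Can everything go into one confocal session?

Before you book, notice that your acceptance test examines a different tissue from your measurement. Binding sites can be exposed in one location and concealed in another. HIV-1 capsids, for instance, stain in the cytoplasm, yet a host protein hides them in the nucleus.

For unknown reasons, possibly masking, fixing first loses epidermal Basigin staining while junctions stay bright. Your slides could all pass and still miss a wound response.

One session is fine, but schedule live labeling at every time point: 15 minutes in primary at 1:100 in detergent-free saline, three 3-minute rinses, then 18 minutes in 4% paraformaldehyde. Include unwounded and no-primary fillets, and do the remaining steps with Tween-20 instead of Triton.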